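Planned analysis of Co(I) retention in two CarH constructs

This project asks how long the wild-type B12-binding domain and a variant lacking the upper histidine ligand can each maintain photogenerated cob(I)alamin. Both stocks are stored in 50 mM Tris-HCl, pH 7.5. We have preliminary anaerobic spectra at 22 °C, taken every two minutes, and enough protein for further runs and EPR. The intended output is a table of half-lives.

First, exchange both constructs thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and make this the primary condition. Both lose Co(I) faster in Tris, where conversion to Co(II) can be expected to finish within an hour or two. Fitting only the preliminary spectra would understate what either protein can sustain, however clean the curves looked.

Retain a Tris sample of each as a parallel comparison, with equal pH, ionic strength, temperature, degassing and light dose. Track 388 nm for Co(I) and 475 nm for Co(II). Where A(t) = A∞ + ΔA·exp(−kt) describes the data, tabulate ln(2)/k. Where buffers give different rates, titrate Tris into the phosphate sample and look for acceleration.

Freeze aliquots at intervals to confirm that the Co(II) EPR signal grows as the 388 nm band falls. A superoxo signal or absorbance at 352–359 nm will prompt a check for air.

The table will list buffer, concentration, pH and temperature, and will compare constructs only within a buffer. Phosphate is merely presumed more inert, so its values will be labelled lower bounds.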